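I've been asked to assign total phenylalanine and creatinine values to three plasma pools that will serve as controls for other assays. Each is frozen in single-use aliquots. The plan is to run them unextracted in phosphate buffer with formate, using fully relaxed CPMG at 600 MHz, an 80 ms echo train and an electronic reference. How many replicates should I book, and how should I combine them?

Freeze–thaw damage would normally complicate a replicate schedule, but each aliquot will be thawed only once. What bothers me more is that every replicate passes through the same filter against large molecules, with those molecules still present. A small compound that keeps attaching to them and letting go relaxes faster than it would alone. Its peak shrinks and widens together, on every run, so averaging does nothing for the deficit.

In my pools, protein could hide up to a third of the phenylalanine, and some creatinine too. I could assign beautifully precise low targets, and make accurate assays look as though they read high.

So the booking must let me turn the extra width into an estimate of the total. I'll start with three aliquots per pool to gauge scatter, and add well-shimmed protein-free standards in the same buffer, at the same temperature and with the same apodization.

For each spectrum, I'll fit half-height widths for formate and one resolved line of each analyte. Formate stays unbound, so its change from the standard is my shim term. Analyte width, minus that term, minus the analyte's standard width, gives the excess in Hz. I'll multiply the visible concentration by about 1 + 0.567 × excess, which is empirical but matches our settings.

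Only then will I average, and decide from the corrected scatter whether I need more replicates, since a 0.1 Hz error moves the factor by about 0.06. I'll also book a methanol extract of each pool, which should agree within about 10%.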